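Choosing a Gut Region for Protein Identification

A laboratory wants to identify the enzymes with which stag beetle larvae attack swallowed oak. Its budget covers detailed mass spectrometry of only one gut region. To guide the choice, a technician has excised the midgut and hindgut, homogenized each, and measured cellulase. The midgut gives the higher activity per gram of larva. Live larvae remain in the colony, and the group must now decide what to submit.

The choice should rest on activity in the gut contents. A segment homogenate includes epithelial enzymes, which probably finish off soluble fragments without touching the wood inside the peritrophic membrane. Tissue can hold as much as four fifths of midgut activity, whereas hindgut activity is largely luminal. The laboratory could therefore spend its budget identifying the wrong proteins.

Fresh segments from weighed larvae are opened in cold buffer at their luminal pH, along with the peritrophic membrane. Fluid and wood are rinsed out without scraping, and contents and walls are disrupted in different tubes. After centrifugation, each pellet is washed with protease inhibitors and extracted with mild detergent, because particles may carry half of a compartment's luminal activity. Supernatant and pellet extract are both assayed against blanks. Their rates are scaled to full extract volume, added, and divided by body mass, with hindgut compartments summed.

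The region with the more active contents is chosen, and those contents are submitted. Few species have been examined this way, so the wall assays are needed to show whether the original ranking was distorted.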